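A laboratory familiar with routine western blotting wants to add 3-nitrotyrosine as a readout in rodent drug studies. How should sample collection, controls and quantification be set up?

I would use a whole-lane immunoblot normalized to total protein, first confirming that diseased and healthy tissue separate. Include healthy, vehicle and treated groups, typically six to ten animals each, refined from pilot variability. Fix and report the interval from last dose to necropsy, because the signal can rebound between doses of a short-acting drug even while pathology improves. For tempol in inflamed mouse skin, start about 30 minutes after injection, as next-day collection can miss the effect. Timing may differ for other drugs and tissues, so pilot early, intermediate and pre-dose collections with time-matched vehicle controls.

Perfuse with cold PBS, snap-freeze a consistent tissue region and store it at minus 80°C. Lyse with protease inhibitors, and avoid acidification, which lets nitrite create nitrotyrosine. Boiling with DTT or mercaptoethanol can destroy the epitope in heme-rich samples, so compare nonreducing, gently heated preparations. Start with 20 to 30 µg per lane.

Run nitrated BSA as a positive control. Confirm specificity by treating a duplicate membrane with fresh sodium dithionite, about 100 mM at pH 9, or preincubating the antibody with 10 mM free nitrotyrosine. Either should remove genuine signal. Include a secondary-only blot, since endogenous IgG appears near 25 and 50 kDa. A rabbit primary helps with mouse tissue.

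Quantify blinded, over a fixed molecular weight range and within the linear range of detection. Balance groups across gels, include a pooled reference on each, and treat the animal as the replicate. A validated ELISA suits larger studies, while LC-MS/MS is best for absolute amounts or confirming a key result.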